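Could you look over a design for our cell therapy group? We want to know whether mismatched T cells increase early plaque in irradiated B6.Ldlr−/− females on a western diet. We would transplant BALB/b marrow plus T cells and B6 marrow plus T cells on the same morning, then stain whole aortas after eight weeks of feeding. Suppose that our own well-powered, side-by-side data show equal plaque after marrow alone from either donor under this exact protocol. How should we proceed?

Go ahead with your two groups and compare them directly. That comparison becomes misleading when the grafts start from different plaque baselines or are run separately. BALB/b grafts can then look protective even though their T cells enlarge lesions. Experience varies from one laboratory to another, which is why the baseline needs a local check, and the marrow-only data you describe supply it. You have no gap to conceal a T-cell effect, and transplanting on one morning removes differences between runs.

Randomize the females, give both groups the same cell doses, and keep irradiation and diet as they were for your baseline data. Score the aortas blind and report the difference in mean plaque coverage with its confidence interval. Confirm chimerism, and collect plasma for lipoprotein fractions. BALB/b T cells raise total and VLDL cholesterol, so more plaque would not by itself show an attack on the vessel wall.

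Run the study as designed, and read any clear excess in the BALB/b group as harm from the mismatched T cells.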